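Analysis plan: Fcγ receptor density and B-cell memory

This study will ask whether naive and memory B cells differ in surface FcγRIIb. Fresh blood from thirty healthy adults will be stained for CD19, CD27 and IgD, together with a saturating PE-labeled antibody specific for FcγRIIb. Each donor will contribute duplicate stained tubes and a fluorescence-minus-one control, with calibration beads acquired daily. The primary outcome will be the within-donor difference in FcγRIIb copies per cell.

Pre-blocking with unlabeled 2B6 is the default when FcγRIIa is counted on FcγRIIb-bearing cells, because saturating IV.3 also binds FcγRIIb on B cells. Laboratories differ on that finding, so such assays should be checked with and without the block. Here the target is FcγRIIb itself, to be detected with labeled 2B6, and an unlabeled pre-block would hide the receptor being measured. Samples will therefore be stained without it. We will subtract background, convert fluorescence to copies per cell, average the duplicates and report the paired difference with its confidence interval.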